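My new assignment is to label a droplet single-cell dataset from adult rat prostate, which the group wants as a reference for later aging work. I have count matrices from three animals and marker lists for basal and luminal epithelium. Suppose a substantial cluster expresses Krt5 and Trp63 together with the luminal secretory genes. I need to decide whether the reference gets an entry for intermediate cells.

A barcode marks a droplet's contents, and two cells inside will read as one blended cell. In adult mouse mammary epithelium, some apparent intermediates show such doublet signatures despite sorting, at frequencies well above the loading estimate. That estimate only counts chance pairings, so size won't reassure me. It isn't established how far the pattern extends to rat prostate, but basal and luminal cells are adjacent, so I'll screen before labeling.

I'll cluster each rat separately and score the cell cycle, keeping clusters with ordinary counts or their own markers, Mki67 included. Then I'll see where DoubletFinder calls land, with working settings of 20% expected, pN = 0.25 and pK tuned per rat. I'll correlate the suspect's mean with the averaged basal and luminal mean normalized profiles, taking 0.99 as my working minimum, and with each parent alone.

Only high counts, no unique markers, concentrated calls and a mixture match together justify removal as putative doublets. Afterward I'll merge and rerun at 10%. The intermediate entry waits until the cluster passes and a loading suspension stained for nuclei and both parents' markers supports single double-positive cells.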